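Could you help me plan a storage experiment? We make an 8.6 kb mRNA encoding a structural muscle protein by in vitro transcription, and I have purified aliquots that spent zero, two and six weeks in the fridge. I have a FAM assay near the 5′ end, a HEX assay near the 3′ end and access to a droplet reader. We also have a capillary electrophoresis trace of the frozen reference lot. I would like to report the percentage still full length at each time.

Most people would first make cDNA with hexamers or oligo(dT) and load that into droplets. At your length, this could miss half or more of the intact molecules. Hexamers copy the ends separately, and oligo(dT) products may stop before the 5′ assay.

Start with one-step RT-ddPCR, which encloses each RNA before copying it.

1. Handle the RNA cold and pipette gently. Find a dilution giving fewer than 20% positive droplets.
2. Add RNA and both assays to a one-step mix, generate droplets, seal, reverse transcribe and cycle.
3. Record the fractions of droplets negative for FAM (qF), negative for HEX (qH) and negative for both (q0).
4. Calculate linked molecules per droplet as L = ln[q0/(qF × qH)]. This Poisson correction discounts fragments that meet by chance.
5. Divide L by the mean of −ln(qF) and −ln(qH), multiply by 100, and state that denominator in your report. Check that a further dilution agrees.

With two regions on purified synthetic RNA, this can come close to electrophoresis at around 9 kb. However, one-step can also miss an end and score a whole molecule as broken, and results vary among labs for reasons nobody has established.

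Before using your stored aliquots, therefore, run full-length DNA, aiming for less than about 6% partial patterns. Then run the reference lot and compare the answer with its trace. If the droplets read much lower, resolve that before blaming storage. Even good agreement leaves sequence outside your two assays unverified, and adding more regions would require fresh validation.

Should you later need to distinguish overlapping transcripts in cells, make cDNA in a tube with SuperScript IV and a single gene-specific 3′ primer, then partition it. That approach has support up to nearly 3 kb, so don't assume it spans this mRNA.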